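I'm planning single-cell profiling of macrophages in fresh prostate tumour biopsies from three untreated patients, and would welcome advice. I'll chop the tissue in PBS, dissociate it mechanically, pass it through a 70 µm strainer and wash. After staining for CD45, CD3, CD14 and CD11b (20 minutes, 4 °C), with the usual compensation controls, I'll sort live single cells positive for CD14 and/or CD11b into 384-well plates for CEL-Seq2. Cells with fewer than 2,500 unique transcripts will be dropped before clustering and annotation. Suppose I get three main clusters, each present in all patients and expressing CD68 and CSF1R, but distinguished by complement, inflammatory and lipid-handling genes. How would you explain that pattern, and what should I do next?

My first question is whether these clusters are really macrophages. Epithelial or stromal cells could slip through the sort, but they would form groups rich in KRT8 and KLK3, or COL1A1 and DCN, with little CSF1R. To create one of these clusters, doublets or ambient RNA would have to affect much of it in every patient, and would contribute those lineage genes rather than complement or inflammatory programmes. That seems unlikely.

The gate also admits monocytes, granulocytes and some NK cells. The transcript cutoff should remove most neutrophils, and NK cells would cluster separately. Monocytes do express CD68 and CSF1R, so they could contribute to the inflammatory cluster, which would refine its label without undoing the pattern.

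Could handling induce that inflammation? Mechanical dissociation and cold staining avoid the warm digestion that drives most stress transcription, so I would doubt it unless FOS, JUN and heat-shock genes dominate the markers.

I would read this as three recurring macrophage states: a complement-rich, resident-like state, an inflammatory state probably recently derived from monocytes, and a lipid-associated state. Next I would check C1QA and FOLR2, FCN1 and S100A8, and TREM2 and APOE, respectively, alongside the contaminant markers, and confirm that clusters do not simply track plate or transcript count. Then I would locate the states by multiplex staining in tumour and adjacent benign tissue, which also gives better proportions than dissociated cells, and test their signatures against grade and outcome in a larger cohort.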